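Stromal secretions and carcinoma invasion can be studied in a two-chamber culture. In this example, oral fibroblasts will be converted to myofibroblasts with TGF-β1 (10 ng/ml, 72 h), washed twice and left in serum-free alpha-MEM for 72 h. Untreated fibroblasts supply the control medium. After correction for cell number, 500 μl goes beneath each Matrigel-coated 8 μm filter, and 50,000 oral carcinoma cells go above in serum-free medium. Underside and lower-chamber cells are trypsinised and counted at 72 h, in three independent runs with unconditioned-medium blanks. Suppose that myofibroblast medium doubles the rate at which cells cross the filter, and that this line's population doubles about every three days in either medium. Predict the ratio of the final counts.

Your final count reflects both crossing and division, so the first thing to consider is whether myofibroblast medium could inflate it by speeding growth. Over 72 hours that could matter, but producing a twofold difference by growth alone would take about one extra doubling. You have specified a three-day doubling time in either medium, which removes that explanation. A cell that crosses early may divide below the filter, while one that divides above supplies more cells to cross later. Growth therefore multiplies both counts by about the same factor and cancels from the ratio.

The other consideration is whether faster invasion drains the upper chamber enough to narrow the difference. With a constant crossing rate per cell, doubling that rate gives a final ratio of two minus the fraction that crosses in the control. If 5% cross in the control, the ratio is 1.95, and if 20% cross, it is 1.8. Half of the control population would have to cross to bring it down to 1.5. With a Matrigel barrier and serum-free media, I would expect only a minority to get through, so this correction should be small. Collecting both underside and lower-chamber cells also means that those which drop off the filter still contribute.

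I would predict a myofibroblast-to-control ratio of about 2:1, perhaps slightly below, at roughly 1.8 to 2.0. Proliferation will raise the absolute numbers in both groups, but the ratio should fairly reflect the doubled crossing rate.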